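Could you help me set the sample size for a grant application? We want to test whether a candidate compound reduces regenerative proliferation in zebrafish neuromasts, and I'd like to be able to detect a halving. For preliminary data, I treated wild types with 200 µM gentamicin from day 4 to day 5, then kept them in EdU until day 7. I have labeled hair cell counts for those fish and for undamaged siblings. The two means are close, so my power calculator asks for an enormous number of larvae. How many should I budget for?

Repeat the pilot with EdU in the gentamicin before you budget. Your calculation depends on the increase in labeling caused by injury, and your schedule can miss that increase altogether. Division peaks about 12 to 21 hours after acute damage, so many precursors had probably replicated by day 5. Extra larvae would mostly give you a more precise measure of background growth.

1. On day 4, start 24 hours of 200 µM gentamicin plus 500 µM EdU. Put undamaged siblings in EdU alone.
2. On day 5, wash everyone, fix a sample from both groups for hair cell counts, and transfer the rest to plain medium.
3. On day 7, fix and stain for otoferlin, EdU and nuclei. Score double-positive cells in confocal stacks from a fixed set of neuromasts, taking one mean per fish. Around four per neuromast is unremarkable without damage.
4. Confirm regrowth by subtracting each group's day 5 mean from its day 7 totals. Confirm also that damage now raises labeling, which it should do severalfold.
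5. Let D be the damaged mean minus the undamaged mean for labeled cells, and s the standard deviation among damaged fish. For 80% power at a two-sided 5% level, you need roughly 16 × s² / (D/2)² larvae per group to compare damaged fish with and without compound. Budget additional fish for undamaged controls and washout samples.

In the main experiment, have the compound present during exposure too, and check that it does not simply protect hair cells from gentamicin. Record starting hair cell numbers, and include one-day and two-day chases with cleaved caspase-3 staining, since death of new cells also lowers the count.

Support for this timing problem is sparse and qualitative, and some division may continue after washout. Running your original schedule beside the new one will show whether it explains your small difference.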